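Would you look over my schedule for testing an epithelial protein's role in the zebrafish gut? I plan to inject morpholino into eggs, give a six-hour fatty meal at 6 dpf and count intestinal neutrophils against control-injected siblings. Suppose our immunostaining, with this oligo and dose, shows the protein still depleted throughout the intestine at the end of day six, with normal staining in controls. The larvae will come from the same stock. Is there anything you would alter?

Morpholino injected into an egg generally wears off after about 5 dpf, so a late gut assay can miss a gene's role because its protein has returned. In that circumstance, you would soak 6 dpf larvae in 20 µM oligo for 24 hours before and during the meal to get partial knockdown.

Your staining, however, shows depletion in the right tissue on the assay day. The knockdown lasts as long as you need it. Inject the eggs at your validated dose, feed at 6 dpf and compare with the control-injected siblings as planned.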